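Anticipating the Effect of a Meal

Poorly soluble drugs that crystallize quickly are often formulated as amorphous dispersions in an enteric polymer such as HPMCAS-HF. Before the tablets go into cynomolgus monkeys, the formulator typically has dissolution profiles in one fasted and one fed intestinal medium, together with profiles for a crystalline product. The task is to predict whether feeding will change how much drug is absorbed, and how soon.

A sound prediction must cover the fed animal's intestinal pH range, reportedly about 5 to 6. Standard FeSSIF-V2, at 5.8, lies near the top. A few tenths lower, the polymer may remain undissolved, holding the drug in a wet matrix where it has hours to crystallize.

Make four versions of the medium that differ only in pH: 5.0, 5.5, 5.8 and 6.0. Determine crystalline solubility, Cs, in each, and load at least double that concentration. Test finished tablets and the crystalline product in triplicate for five hours, keeping FaSSIF as the fasted comparator. Use 75 rpm, because vigorous stirring can conceal gelling. Plot S = C/Cs, where C is dissolved concentration, and inspect the remaining solids by diffraction or microscopy. Separately, test tablets after gastric exposure.

The acidic profiles matter most. When S remains around 1 or less there, and the crystalline product is indifferent to pH, food may lower exposure and postpone the peak by many hours. Crystalline residue adds weight. Because this interpretation rests on little animal evidence, verify it in a crossover sampled for 48 hours.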